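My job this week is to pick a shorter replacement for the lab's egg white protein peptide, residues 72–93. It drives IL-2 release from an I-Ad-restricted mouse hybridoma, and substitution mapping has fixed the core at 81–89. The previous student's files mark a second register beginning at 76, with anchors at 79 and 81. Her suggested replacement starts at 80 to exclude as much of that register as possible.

I should begin at 77, four residues before my P1, and keep that whole flank native. This already drops the other register's P1 at 76. Chasing its anchor at 79 would sacrifice flanking residues that can be worth severalfold in potency, and starting at 80 could nearly abolish stimulation. Glycine padding would repay only some of the loss. Since this guidance comes mostly from one epitope, I will check 77–93 against the parent in repeated titrations, requiring the same EC50 and plateau before switching.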